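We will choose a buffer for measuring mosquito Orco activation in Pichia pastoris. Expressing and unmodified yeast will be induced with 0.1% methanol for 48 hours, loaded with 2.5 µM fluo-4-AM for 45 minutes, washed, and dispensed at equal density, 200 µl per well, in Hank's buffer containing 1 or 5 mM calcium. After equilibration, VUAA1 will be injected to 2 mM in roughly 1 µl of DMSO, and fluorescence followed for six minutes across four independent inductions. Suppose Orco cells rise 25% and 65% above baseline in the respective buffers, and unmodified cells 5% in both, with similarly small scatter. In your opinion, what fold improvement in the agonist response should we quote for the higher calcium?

The unmodified cells show that 5 percentage points of each rise occur without Orco, so the receptor-dependent responses are 20 and 60 points. If their ratio proved misleading despite those controls, the cause would most likely be something that differs between buffers specifically in Orco cells.

The first candidate is the baseline. Orco can open spontaneously, so higher calcium could raise resting fluorescence in expressing cells alone. That would enlarge the denominator and make the ratio understate the gain in absolute signal. To create a false threefold improvement, the baseline would instead have to fall to a third in 5 mM calcium, which is implausible with equally loaded cells at equal density. Escaped dye should not make the baselines differ much either, because fluo-4 has a submicromolar dissociation constant and is saturated in both buffers. Your raw baseline readings will show any difference.

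The second candidate is the injection. VUAA1 at 2 mM may partly precipitate, and extra calcium can form phosphate deposits in Hank's buffer. However, optical effects from either should also appear in unmodified cells, which rise only 5% in both conditions. Expressing cells could be unusually sensitive to solvent or mixing, but roughly 0.5% DMSO in a 1 µl addition is mild and unlikely to explain a 40-point difference. A DMSO-only injection into Orco cells would confirm that cheaply. Meanwhile, greater influx through an open calcium-permeable channel is just what a fivefold increase in external calcium should produce.

I would quote about a threefold improvement, calculated as (65 − 5)/(25 − 5), and choose the 5 mM buffer. The uncorrected ratio of 2.6 includes the nonspecific rise. Describe the figure as the control-subtracted, baseline-normalized fluorescence response to nominally 2 mM VUAA1, since it need not equal the fold change in calcium concentration or channel activity.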